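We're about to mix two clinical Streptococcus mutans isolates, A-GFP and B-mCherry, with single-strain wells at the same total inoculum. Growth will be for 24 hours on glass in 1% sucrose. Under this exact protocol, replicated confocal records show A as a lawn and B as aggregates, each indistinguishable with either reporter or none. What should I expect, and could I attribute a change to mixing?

Unequal seeding is the common worry, but your total inoculum is constant.

Tying one marker to each partner can mislead when the marker reshapes its host, since the new shape looks like a native trait. An mCherry construct can, inexplicably so far, clump one S. mutans isolate and not another. Red aggregates would therefore ordinarily call for imaging both isolates in both colors, whatever their growth and biomass.

For that explanation to hold, though, labeled B would have to differ from unlabeled B. Your records show that it doesn't, by imaging and under these very conditions, and likewise for A.

Expect a green lawn and red aggregates in the single-strain wells. The mixture can't be predicted from those, so go ahead at 1:1, compare each isolate with the same labeled strain grown alone, and read reproducible changes as effects of mixing.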